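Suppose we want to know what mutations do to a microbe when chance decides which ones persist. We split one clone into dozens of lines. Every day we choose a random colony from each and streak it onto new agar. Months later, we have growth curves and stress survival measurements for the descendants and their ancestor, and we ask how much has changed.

Now, chance chose the colony, but your hand chose the cells. A colony's hungry interior is thought to reward survival, while its expanding margin rewards rapid division. Keep stabbing the interior and you breed slower, more stress-tolerant lines, overstating the loss of growth. Keep grazing the margin and you understate that loss. Either habit is selection, applied daily. So scoop up all of your random colony, margin included, vortex it in sterile buffer until the clumps are gone, and streak from the tube. Any viable cell can then become tomorrow's founder with equal probability.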